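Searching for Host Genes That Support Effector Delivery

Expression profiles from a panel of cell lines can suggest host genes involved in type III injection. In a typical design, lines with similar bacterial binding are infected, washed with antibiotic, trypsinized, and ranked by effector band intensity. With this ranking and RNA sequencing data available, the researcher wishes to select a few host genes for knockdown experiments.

Measure internal and external bacteria in every line before using the ranking to choose genes. Equally bound lines may differ severalfold in uptake, and effector carried or secreted by internalized bacteria is protected from trypsin. A search based on the bands could therefore select genes for bacterial entry. Adjusting for cell-associated colony counts preserves the error, because they merge the two populations.

Match slide infections to the blots and include a time before rounding. Immunolabel surface bacteria, fix and permeabilize, and then label all bacteria in a contrasting color. Score those with only the latter color as internal, covering approximately 150 cells per condition in independent experiments. Plot band intensity against each count per cell, and check whether modification of a host substrate supports the ranking.

If intensity rises with internal counts, treat the candidates as correlates of cell-associated effector and uptake. The plot provides no correction factor and cannot exclude differences in injection. To pursue injection genes, favor lines whose bands differ despite similar or negligible uptake, and repeat both measurements after each knockdown.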